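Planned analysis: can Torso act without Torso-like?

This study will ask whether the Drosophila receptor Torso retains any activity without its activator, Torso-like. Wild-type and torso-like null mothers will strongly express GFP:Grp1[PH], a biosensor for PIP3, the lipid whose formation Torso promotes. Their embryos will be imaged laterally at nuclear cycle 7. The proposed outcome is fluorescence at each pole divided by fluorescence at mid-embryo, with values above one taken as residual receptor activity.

A quick reading would announce activator-independent signaling from fluorescence that needs no receptor. In early Drosophila embryos, this strongly expressed biosensor remains enriched at the poles without Torso-like, and also without maternal Torso itself. A ratio of one is therefore the wrong reference for inactivity.

We will add embryos from torso mutant mothers, matching stage and acquisition settings. If their polar enrichment disappears in our line, the lateral measurement will stand.

If it persists, we will cross a membrane marker into those mutants and reduce PI3K, which synthesizes PIP3. A decrease relative to the marker will count as support for real PIP3. Equal enrichment of the marker will lead us to normalize to it. With neither outcome, we will try a weaker-expressing line.

We will also stain all three genotypes at cycles 13–14 for activated ERK, a separate output that disappears from the poles with Torso loss. Residual activity will require torso-like mutants to exceed torso mutants.

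A coauthor asks, "What makes the leftover glow, and would the answer change our design?" That remains open, with extra membrane, another PIP3 source and binding to other lipids all possible. The answer affects whether normalizing or changing the sensor helps, but none would make the glow evidence of Torso activity. The torso mutants go into the first imaging session.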